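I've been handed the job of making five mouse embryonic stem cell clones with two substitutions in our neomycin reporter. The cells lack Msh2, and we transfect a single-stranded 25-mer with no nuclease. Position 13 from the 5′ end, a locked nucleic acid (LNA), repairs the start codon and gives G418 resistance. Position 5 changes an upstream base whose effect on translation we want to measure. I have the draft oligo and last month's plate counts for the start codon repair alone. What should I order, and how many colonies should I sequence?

A resistant colony arises when the oligo anneals at a replication fork and its central base enters the new strand. That can happen with as few as eight nucleotides surviving. The first six to eight are apparently removed by an endonuclease after annealing, so last month's counts tell me nothing about position 5. With the draft oligo, I should expect only about one colony in ten to carry it.

Any cut between my two changes discards the outer one, so placement of the protection matters most. Capping the 5′ end may add colonies, but it won't stop an internal cut. A block further inward leaves cleavable bonds beside the mutation, and I would expect to lose it about half the time.

1. I'll keep the LNA at 13 and use ordinary DNA at 5.
2. I'll make linkages 5–6, 6–7 and 7–8 phosphorothioate, leaving the rest as phosphodiesters. If the change moves to position k in this arm, the block runs from k to k+3. If it moves to the 3′ arm, I'll instead make that base an LNA, with nothing protected further out.
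3. I'll pilot protected and unprotected oligos together, plating generously because a 5′ mismatch lowers yield even without mismatch repair.
4. For each, I'll measure resistant colonies per cell and sequence to find the fraction p with both changes. The larger product wins.
5. I'll choose n so that Binomial(n, p) gives at least five clones with 95% probability. I hope for p near 0.9, which needs seven colonies. Sequencing ten covers me down to 0.7, and I'll keep spares.

The evidence covers one locus and one 5′ position, and the enzyme is unidentified, so my pilot sets the final number. I won't assume this carries over to our repair-proficient line, where the extra mismatch usually gets both changes removed.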